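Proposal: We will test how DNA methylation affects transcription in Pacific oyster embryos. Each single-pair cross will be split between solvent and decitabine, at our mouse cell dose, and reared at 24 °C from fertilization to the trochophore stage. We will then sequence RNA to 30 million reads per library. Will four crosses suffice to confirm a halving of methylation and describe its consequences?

Review: Variation between oyster families is the usual objection, but splitting every cross answers it. My concern is that the replication rests on an effect size borrowed from another animal. A drug moved between species can lose its intended action while remaining poisonous. Here mouse cells supply the expectation, so I suspect that four crosses could miss a slight loss and yield the transcriptomes of injured embryos.

Only a pilot can settle this for oysters, but cytidine analogs transfer unreliably to other invertebrate embryos. In the annelid Owenia, decitabine blocks cleavage, and zebularine lowers methylation by only about 4%. Please compare decitabine with zebularine (10–100 µM) and GSK-3484862 (around 5 µM), which works in sea anemone embryos. Measure methylation against solvent controls in at least three crosses, and choose the lowest reproducibly effective dose that preserves the body plan. Then budget roughly 8(s/d)² + 2 crosses, where d is the observed loss and s is the standard deviation of paired differences.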